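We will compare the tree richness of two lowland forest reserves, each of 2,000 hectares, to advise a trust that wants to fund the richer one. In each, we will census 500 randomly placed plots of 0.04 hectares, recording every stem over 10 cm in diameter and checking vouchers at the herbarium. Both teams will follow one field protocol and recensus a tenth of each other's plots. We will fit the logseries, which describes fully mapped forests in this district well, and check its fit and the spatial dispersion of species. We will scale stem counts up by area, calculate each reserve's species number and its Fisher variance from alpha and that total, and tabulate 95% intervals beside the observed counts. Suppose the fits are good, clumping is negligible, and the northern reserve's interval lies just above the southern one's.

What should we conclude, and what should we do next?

The fieldwork leaves little to object to. Random placement guards against habitat bias, vouchers and exchanged recensuses address differences between teams, and negligible clumping removes the usual objection to treating stems as independent. The logseries also has local support at the scale of whole forests. The diameter limit excludes small trees, but does so equally in both reserves.

My concern is that alpha, in setting each richness estimate, also carries its own error into it. You will have measured 20 hectares per reserve, just one percent of the area. Putting alpha and the scaled-up stem total into Fisher's variance treats the calculation as though you had counted all those stems. That variance is roughly alpha times 0.69 for any large total, so it barely registers the hundredfold extrapolation, however good the fit.

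For illustration, take 10,000 sampled stems and an alpha of 50. You would observe about 265 species and project about 495, with a Fisher interval of roughly plus or minus 12. Yet about 230 of those species are unseen. Uncertainty in alpha alone would roughly double the interval, and allowing for chance variation in the number of unseen species could make it three or four times as wide as reported. Your figures will differ, but intervals that only just separate are at serious risk of implying a difference the data cannot support.

I would tell the trust that the north has the higher estimate but has not yet been shown to be richer. Before any more fieldwork, replace the Fisher intervals with one for the difference between reserves, obtained by simulating whole logseries forests, sampling one percent, re-estimating alpha and stem totals, and comparing each projection with its simulated truth. If that interval excludes zero, recommend the north. Otherwise, report that richness only weakly favours it, and that threat, cost or endemic species can reasonably decide the funding.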